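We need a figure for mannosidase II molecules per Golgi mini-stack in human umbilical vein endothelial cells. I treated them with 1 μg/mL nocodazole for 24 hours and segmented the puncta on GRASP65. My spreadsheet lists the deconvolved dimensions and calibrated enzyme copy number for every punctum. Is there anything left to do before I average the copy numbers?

Yes, change the denominator. Expect around half of those puncta to be mini-stack dimers, which would make your average roughly 50% too large. Divide each punctum's long axis by 0.6 μm and round to the nearest whole number, with a minimum of one. For each cell, add up the enzyme copies and divide by the sum of those whole numbers. Other groups' results are mixed, so report your own dimer fraction, check that dimers hold about twice the enzyme, and confirm some by electron microscopy.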